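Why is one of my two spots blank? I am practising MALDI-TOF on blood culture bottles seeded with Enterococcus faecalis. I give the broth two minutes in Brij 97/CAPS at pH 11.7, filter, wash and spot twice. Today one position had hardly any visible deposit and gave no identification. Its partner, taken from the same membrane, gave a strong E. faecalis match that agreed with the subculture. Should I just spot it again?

Blaming the buffer would mean discarding a preparation that worked. Buffer loss is a concern when a species fails repeatedly, as thick-walled Cutibacterium acnes and often Neisseria meningitidis can, reportedly by lysing and passing through the filter. Findings vary between labs, so check each new species yourself.

Your strong duplicate came from the same membrane, which shows that enough enterococci were retained. The faint deposit points to poor transfer. Yes, respot with visible biomass, add 0.5 µL of formic acid, dry, add 1 µL of matrix and carry on.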